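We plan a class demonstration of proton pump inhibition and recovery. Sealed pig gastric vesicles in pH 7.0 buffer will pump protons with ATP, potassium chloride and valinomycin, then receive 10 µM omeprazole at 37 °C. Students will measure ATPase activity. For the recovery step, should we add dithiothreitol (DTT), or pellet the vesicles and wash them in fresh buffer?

Choosing a reversal step means assuming a particular bond, and that bond can depend on how the inhibitor was activated. Your neutral buffer calls to mind Giardia triosephosphate isomerase, where omeprazole forms adducts, probably thioethers at benzimidazole C2, and DTT halts inactivation without restoring activity or thiols.

That behaviour, however, involves drug that reacts without acid activation. Your vesicles are already pumping when it arrives, so their interiors are acidic whatever the outside buffer reads. Omeprazole accumulates there, is activated, and forms the textbook disulfides with cysteines on the pump's luminal face.

Use DTT. Washing removes free drug but leaves the covalent bond intact, while reduction cleaves it. Add DTT once inhibition has developed, and have students follow the returning activity against an uninhibited sample.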